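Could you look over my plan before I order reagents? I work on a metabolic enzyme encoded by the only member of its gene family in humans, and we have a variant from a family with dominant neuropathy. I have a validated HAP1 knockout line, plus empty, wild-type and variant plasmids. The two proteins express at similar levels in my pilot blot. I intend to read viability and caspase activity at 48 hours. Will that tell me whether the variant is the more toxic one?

Yes, go ahead with those three plasmids. I would add knockdown arms if your cells expressed a redundant paralog, since its activity plus the added wild type could be toxic and conceal a difference from the variant. Your enzyme has no other family members, so that concern does not apply.

Run independent transfections on separate days, blotting parallel wells each time to verify equal expression. Express both readouts relative to empty vector and compare variant with wild type. Reproducibly greater killing by the variant would support a toxic gain of function in these cells.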